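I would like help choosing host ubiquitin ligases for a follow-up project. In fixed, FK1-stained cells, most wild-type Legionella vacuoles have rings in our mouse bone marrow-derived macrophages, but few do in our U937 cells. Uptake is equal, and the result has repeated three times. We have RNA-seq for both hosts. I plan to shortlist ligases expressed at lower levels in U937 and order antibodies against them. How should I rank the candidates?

Your shortlist depends on the gap being real, so establish that before ordering. Both hosts usually show roughly 55–80% positive wild-type vacuoles in intact cells, which makes your U937 result unusual. FK1 also labels cytosolic polyubiquitin, and a bright cytosol can conceal rings regardless of replication or equal uptake. Laboratories disagree on whether this happens in U937, and the same claim for Drosophila Kc167 is unconfirmed, so test it in your cells.

1. Stain intact cells of each host carrying wild-type or translocation-defective dotA bacteria. If the two are clearly distinguishable in both hosts, intact scoring stands and isolation is optional.

2. Image with identical, unsaturated settings. Calculate contrast = (rim mean − adjacent cytosol mean) / cytosol standard deviation. Would a macrophage rim's excess intensity be visible against U937 cytosol? Secondary-only slides cannot tell you.

3. If bright cytosol obscures wild-type vacuoles, break both cell types gently in cold, isotonic, detergent-free buffer with protease inhibitors and N-ethylmaleimide, watching breakage under the microscope. Remove nuclei and unbroken cells at low speed. Spin the postnuclear supernatant onto coated coverslips, then fix and stain.

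4. Find vacuoles without using the ubiquitin channel, requiring a membrane marker to exclude bare bacteria. Score at least 100 per replicate, with the cutoff set from dotA vacuoles.

5. Check that macrophages score similarly before and after isolation and that dotA remains negative. These checks, the buffer, and the contrast measure are general practice rather than a validated protocol.

6. Compare preparations. If the gap closes, masking is the likely cause and the shortlist loses its basis. If it persists, examine timing, membrane damage, and selective loss of fragile vacuoles, then pursue ubiquitination differences and rank your ligases.

While the positive control is obscured, write that recruitment could not be reliably assessed in intact U937 cells. Finding masking neither supplies a correction factor nor proves that the hosts recruit equally.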